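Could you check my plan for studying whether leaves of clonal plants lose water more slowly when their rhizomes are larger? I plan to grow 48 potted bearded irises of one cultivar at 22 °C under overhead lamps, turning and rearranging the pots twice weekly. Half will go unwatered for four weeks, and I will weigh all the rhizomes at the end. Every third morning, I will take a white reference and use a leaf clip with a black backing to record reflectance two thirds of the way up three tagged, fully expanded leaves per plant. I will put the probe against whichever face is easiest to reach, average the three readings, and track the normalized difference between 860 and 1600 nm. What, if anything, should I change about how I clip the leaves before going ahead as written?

The choice of face is the first thing we might question, because in an ordinary leaf the upper and lower sides differ, and switching between them adds noise or bias. Bearded iris leaves, though, stand upright in a fan and are unifacial. Both exposed faces of the blade are developmentally the lower surface, with essentially the same anatomy. Two thirds of the way up, we are normally above the sheathing base, so either face should do.

Could lighting make the faces differ anyway? With overhead lamps and pots turned and rearranged twice weekly, neither gets a lasting advantage, and the clip shuts out room light during the reading.

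Then we should ask what the clip itself does. Four weeks at three-day intervals gives 28/3, or about nine, visits per leaf. It could scuff the waxy bloom, but that would affect a small patch of a large leaf, and our index depends mostly on internal scattering and water absorption. The probe lamp warms the tissue, but a few seconds every third day should remove negligible water from a leaf this thick. The watered plants also get identical handling, so we would see any general drift there.

The black backing absorbs transmitted light, which keeps it from returning through the leaf, and the blades are normally broad enough to fill the aperture. Because the leaves are tagged and fully expanded, growth will not carry our measuring position onto different tissue, and morning readings keep us at a consistent point in the daily water cycle.

I would keep the clipping exactly as written, using whichever face is easiest. We should expect the index to stay fairly steady in watered plants and fall, perhaps slowly, as the others dry. I am quite confident that the choice of face will not distort that comparison.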